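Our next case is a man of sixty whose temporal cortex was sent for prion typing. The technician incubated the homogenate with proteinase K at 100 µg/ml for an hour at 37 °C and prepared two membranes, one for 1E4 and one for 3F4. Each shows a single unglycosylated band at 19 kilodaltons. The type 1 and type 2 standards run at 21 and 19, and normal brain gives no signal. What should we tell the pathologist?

The standard move is to read the lowest band, calling 21 kilodaltons type 1 and 19 kilodaltons type 2. Its weakness is that position can depend on how thoroughly you digested. If you pair 1E4 with just 5 to 10 µg/ml of enzyme, type 1 can turn up at 19, and so can abnormal PrP that is mostly protease-sensitive. That observation comes from very few brains, but it is reason enough to leave such a blot untyped.

Now look at what this technician used. The dose was 100 µg/ml, far beyond the roughly 25 above which the misleading band gives way. We are already looking at the fragment that persists. The rest of the blot agrees, because the type 1 standard sits where it belongs, normal brain has been digested away, and 3F4 sees the same band as 1E4.

So we apply the ordinary rule, with no further digests. Tell the pathologist that this cortex contains type 2 PrP^Sc, and include the antibodies and digestion conditions as you always would.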